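Flat probe molecules can stack like coins in a crowded simulation. They are put there to prise open pockets in a protein, but once they gather together, fewer are available than the recipe says, and pockets may stay shut.

Microbiologists know a stranger case. A water-shy peptide can stop bacteria growing around an agar well, yet show no effect at ten times the dose. That remains unexplained, but both cases warn against equating abundance with activity.

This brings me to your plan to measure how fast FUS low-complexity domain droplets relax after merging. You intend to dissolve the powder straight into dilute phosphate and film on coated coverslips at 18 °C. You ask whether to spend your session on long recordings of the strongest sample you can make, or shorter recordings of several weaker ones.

Your protein, like those probes, attracts its own kind, and your strongest sample could be the blank agar well. You might pass over the productive range and conclude that the droplets are solid.

For FUS I only suspect this. But the corresponding domain of TDP-43 fuses best near 40 μM, and more protein gives smaller droplets that won't merge, and eventually a clearer tube. So please don't assume that a clear tube is near saturation.

Take the shorter recordings. Double the concentration stepwise from the first appearance of droplets, keeping pH and age equal, since the window may be narrow. If a strong sample stalls, halve it with buffer and watch a few minutes for growth and clouding. Then measure wherever touching droplets most reliably become one.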